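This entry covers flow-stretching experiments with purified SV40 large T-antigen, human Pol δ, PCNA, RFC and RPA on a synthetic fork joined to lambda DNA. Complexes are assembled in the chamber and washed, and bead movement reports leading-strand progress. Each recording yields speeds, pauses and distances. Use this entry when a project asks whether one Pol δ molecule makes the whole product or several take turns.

1. Run three conditions: no free Pol δ, active Pol δ, and equally concentrated Pol δ lacking polymerase and exonuclease activities. This comparison matters most. A mutant challenge alone is ambiguous because the mutant may stabilize T-antigen and lengthen runs.

2. Score uninterrupted runs separately from total distance, which includes restarts. Define pauses as at least three seconds below one tenth of mean speed. Omit unresolved lengths from fits, since a baseline near the noise makes fold changes unreliable.

3. Read equal lengthening as probable stabilization, and shorter runs with mutant than active enzyme as probable exchange. Only shortening below the washed baseline supports displacement, because replacement follows runs that have already ended.

4. Test mutant on T-antigen alone. Longer unwinding, at about 1 bp/s, supports stabilization, although it does not show binding directly.

5. Assemble with mutant and supply active enzyme. Failed rescue argues against exchange. Pol δ's brief lifetime alone is no guide, because T-antigen can retain it for minutes.

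6. Follow bulk synthesis with saturating mutant. Normal growth that stops near the unchallenged single-molecule total length suggests replacement after dissociation.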